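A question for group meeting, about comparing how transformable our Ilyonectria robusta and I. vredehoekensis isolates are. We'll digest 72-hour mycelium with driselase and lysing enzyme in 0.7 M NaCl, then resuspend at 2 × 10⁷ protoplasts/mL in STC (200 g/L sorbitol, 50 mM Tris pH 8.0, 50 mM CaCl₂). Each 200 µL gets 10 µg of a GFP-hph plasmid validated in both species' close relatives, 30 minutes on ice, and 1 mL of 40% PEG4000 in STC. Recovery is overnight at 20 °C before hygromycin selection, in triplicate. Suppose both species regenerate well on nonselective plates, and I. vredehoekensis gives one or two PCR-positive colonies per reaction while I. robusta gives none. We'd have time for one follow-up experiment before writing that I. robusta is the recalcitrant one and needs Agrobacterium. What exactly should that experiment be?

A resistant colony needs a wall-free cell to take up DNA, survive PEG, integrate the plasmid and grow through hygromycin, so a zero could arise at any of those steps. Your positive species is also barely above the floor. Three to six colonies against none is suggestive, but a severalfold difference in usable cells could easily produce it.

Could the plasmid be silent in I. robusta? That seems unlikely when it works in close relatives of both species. Good regeneration is less reassuring than it looks, though, because it shows only that something survives, and says nothing about DNA uptake. A solution could keep cells alive while serving poorly for delivery. Since both species do badly, I would look for a fault they share before blaming either fungus.

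That is as far as the facts take me, and your sorbitol STC looks perfectly ordinary. It took experiments in this genus, still few in number, to show that the sugar itself matters. With 40% PEG4000, replacing sorbitol with mannitol can raise I. vredehoekensis yields roughly thirtyfold and take I. robusta from nothing to workable numbers. The two sugars have the same molecular weight, so osmotic arithmetic would never have warned you.

Spend the follow-up on a sugar comparison in both species. Prepare STC with 200 g/L mannitol, sorbitol or sucrose, and use each both to resuspend the protoplasts and to make the 40% PEG. Run triplicates from one digest per species, keeping 10 µg of plasmid and the same selection. Watch the nearly saturated mannitol for crystals. Judge by PCR-positive colonies, since the best sugar for regeneration can be poor for transformation. I expect mannitol to win, though isolates may differ, so leave the Agrobacterium sentence unwritten until you have those counts.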